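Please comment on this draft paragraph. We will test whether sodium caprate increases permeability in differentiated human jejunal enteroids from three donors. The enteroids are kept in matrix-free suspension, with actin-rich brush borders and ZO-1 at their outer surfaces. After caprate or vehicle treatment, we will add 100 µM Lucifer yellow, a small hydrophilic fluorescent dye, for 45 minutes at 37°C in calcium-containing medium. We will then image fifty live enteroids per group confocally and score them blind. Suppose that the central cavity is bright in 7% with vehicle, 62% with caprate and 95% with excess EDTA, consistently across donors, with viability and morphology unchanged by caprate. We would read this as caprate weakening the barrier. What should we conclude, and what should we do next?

Let's start with where the caprate lands. Brush borders and ZO-1 on the outside mean these enteroids are apical-out, so it meets the surface it would meet in the gut, with no matrix in the way. The dye arrives on that same side, and the central cavity is the basolateral compartment. A bright cavity should therefore mean that dye has crossed the epithelium.

Could it get there with the barrier intact? Cells can take up Lucifer yellow by endocytosis at 37°C, but that should mainly give puncta in the cell layer, which confocal sections distinguish from a filled cavity. Sectioning also rejects most glare from the bath, and the vehicle group shares both the glare and the handling yet scores only 7%. Dying or ruptured enteroids would fill, but unchanged viability and morphology make that a poor explanation for a rise of 55 percentage points.

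I do wonder about calcium, since fatty acids can bind it and junctions need it. However, the dye step is in calcium-containing medium, so the assay itself should not open junctions. Any calcium binding during treatment would bear on how caprate works, without changing whether it does. Junctions might reseal during those 45 minutes, or dye might escape before imaging, but both would tend to hide leakiness. The 95% with EDTA shows that opened enteroids do stay bright long enough to be scored.

That leaves the counting. Fifty enteroids from one culture are not fifty biological replicates, but you have a large effect, scored blind, that repeats across three donors. None of these alternatives holds up, so I would be confident in your reading.

Conclude that caprate, at this dose and exposure, increases Lucifer yellow permeability in apical-out human jejunal enteroids without detectable loss of viability. The percentages describe how many enteroids became leaky, and your wording rightly makes no claim about flux or a particular junctional mechanism. Run the experiment as drafted and, if those numbers come back, report them by donor as evidence that caprate weakens the barrier.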